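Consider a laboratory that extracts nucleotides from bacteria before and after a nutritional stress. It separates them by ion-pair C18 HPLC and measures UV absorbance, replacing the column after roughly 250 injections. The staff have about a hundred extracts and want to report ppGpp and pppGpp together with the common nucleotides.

**1. Does the replacement schedule protect the ppGpp measurement?**

No. As few as 30–50 injections can leave ppGpp divided between overlapping sharp and flat peaks, so measuring the obvious one gives too little. Other nucleotides may still look acceptable. Divalent metals probably build up and bind the phosphates.

**2. What should become routine?**

The column needs a chelator, because ordinary solvents leave metals behind. About every 20–25 injections, a 150 × 4.6 mm column that withstands pH 8 should receive 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and straight afterward 30 mL of 5% acetonitrile. Organic washing and ion-pair re-equilibration complete the cycle. The best interval is not established, so staff should adjust it by examining a ppGpp standard every ten injections.

**3. Does a restored standard prove that the extracts can be quantified?**

It does not. Background can obscure ppGpp, and pppGpp may never appear. Staff should spike extracts at realistic concentrations and, if these cannot be measured, add a strong anion-exchange run for both compounds.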